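In transiently transfected HEK293 cells, most shRNAs against HIV-1 Gag, Pol and Env show less knockdown when their target sits in a 1.5–3 kb insert after the GFP stop codon than when it sits in a fragment of about 500 bp. The gap averages roughly 15 percentage points, enough to drop many good hairpins below a 75% cutoff. Screening everything on one full-length reporter saves cloning, but it can cost you those hairpins.

Across hairpins and reporters, sites farther from GFP tend to look weaker, with wide scatter. Whether this distorts rankings within one reporter is unproven, but do not assume that sharing a reporter makes the comparison fair. Insert length, distance from GFP or both are the likely explanation for the gap. The alternative is that the surrounding HIV-1 sequence interferes, in which case other genes might gain less from shortening. Splitting these targets helps either way, so use short reporters by default.

1. Split the regions containing your target sites into separate GFP reporters carrying 425–650 bp each, and test each hairpin against its own fragment. This raises apparent knockdown for most hairpins, although some stay weak and better ranking than on long reporters is unproven.
2. Score knockdown consistently. One workable recipe is to read green fluorescence by flow cytometry at 48 hours, normalised to an untargeted red reporter and an empty-vector control. Favour hairpins with over 75% knockdown and a red signal close to the control's. Normalising does not remove the long-insert penalty.
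3. Confirm finalists against the native transcript. Grades and rankings from short reporters broadly match suppression of capsid protein output from a transfected full-length HIV-1 plasmid, but some hairpins disagree.

The effect is unproven for other genes, other cells and stable expression, but allow for it there too.

If you already have a long reporter, check before rebuilding. Pick three to five neighbouring, middling hairpins, preferably with sites far from GFP in that reporter. Clone one 500 bp fragment covering them directly after the GFP stop codon. Compare both reporters side by side in three transfections, with empty-vector, non-targeting and red controls. If the short reporter raises knockdown beyond replicate variation, split the rest of the target. If it does not, keep the long reporter, and let the native transcript decide before you discard weak or inconsistent hairpins.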